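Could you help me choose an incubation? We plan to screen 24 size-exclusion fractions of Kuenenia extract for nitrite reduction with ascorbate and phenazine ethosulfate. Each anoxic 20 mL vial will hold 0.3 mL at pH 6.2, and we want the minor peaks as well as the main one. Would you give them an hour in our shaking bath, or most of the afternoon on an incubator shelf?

Your first option relies on mixing to make up for time. That trade works when a reaction is waiting for something to move into or out of the liquid. When the catalyst itself sets the pace, you give up the time and still incur any side effects of the mixing.

Weak fractions make NO very slowly, and it should escape from your shallow layer within minutes anyway. Moreover, shaking is reported to depress activity in this very assay. The evidence is slim, and nobody knows why it happens or how much is lost. With a shorter run and a lower rate together, a minor peak could sink into the blank and be thrown away.

Use the shelf. Keep the 20 mL vials, since generous headspace does help, probably by drawing off inhibitory NO. Put 50 µL of fraction in each 0.3 mL reaction, start with 0.5 mM nitrite, and leave them motionless in the dark at 30 °C, with buffer blanks. Sample over two to four hours, allowing the faint fractions all four. I would use the shaking bath only after seeing it outperform the shelf on the same fraction.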